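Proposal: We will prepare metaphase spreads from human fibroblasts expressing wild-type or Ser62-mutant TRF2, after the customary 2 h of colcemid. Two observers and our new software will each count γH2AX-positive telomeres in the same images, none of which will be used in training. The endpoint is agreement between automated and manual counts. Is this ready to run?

Review: Overfitting is the standard objection to such software, but your test images are kept out of training.

I paused over pairing a brief arrest with an altered protective protein. Where a signal is dated by assuming that a later process hasn't had time to start, anything that hurries that process makes the date wrong. Telomeres normally tolerate about four hours of arrest, but some Ser62 mutants apparently lose protection within two. Anyone attributing your foci to interphase would therefore need to score interphase nuclei directly.

Your endpoint, however, makes no such attribution. Some foci may well arise during the arrest, but the observers and the program will see the same spots in the same images, whenever those spots formed. Their origin cannot change whether the counts agree. Keep the 2 h harvest, compare the counts image by image, and run the work as written.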